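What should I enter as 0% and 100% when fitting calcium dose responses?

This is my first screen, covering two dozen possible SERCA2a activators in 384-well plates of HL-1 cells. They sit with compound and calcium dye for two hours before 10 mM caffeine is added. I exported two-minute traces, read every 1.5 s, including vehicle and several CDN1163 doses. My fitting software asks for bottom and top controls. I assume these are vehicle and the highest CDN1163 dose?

Skip the two-control normalization and set vehicle to 100%. Take ΔF as peak minus baseline, divide by the plate's average vehicle ΔF, and multiply by 100. Something near 150% can be a useful hit.

CDN1163 tells you the plate worked, but makes a doubtful ceiling. As its dose rises, expect the signal to take tens of seconds to fall halfway, versus a few normally. Activators can fill the store without that tail, so it suggests a second action on clearance, which may boost the peak by an unknown amount. The Na⁺/Ca²⁺ exchanger is only a suspect, and the effect hasn't been established across protocols, so look at your own wells.

Your candidates could do the same thing. For all wells, count the seconds from peak until half of ΔF is gone, using "greater than" for unfinished decays. Set aside doses taking over about twice as long as vehicle, a rule of thumb to tune to your noise.

Fit what remains for maximum and EC₅₀, quoting EC₅₀ only with a plateau. Keep bell-shaped responses separate, and verify hits by microsomal ATPase activity.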